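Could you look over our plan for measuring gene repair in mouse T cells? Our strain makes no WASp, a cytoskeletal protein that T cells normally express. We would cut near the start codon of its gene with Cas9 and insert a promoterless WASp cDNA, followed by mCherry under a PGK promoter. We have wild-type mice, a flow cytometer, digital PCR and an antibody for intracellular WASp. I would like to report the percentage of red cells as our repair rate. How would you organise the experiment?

Start with a small pilot that measures WASp and mCherry in the same cells. Your cDNA relies on the native promoter while mCherry has its own, so a cell can be red without making WASp.

In T cells from a patient lacking the protein SAP, a promoterless cDNA followed by EFS-driven GFP at the SH2D1A gene turns about half the cells green without restoring SAP. Whether that carries over to your gene, promoter and species is unsettled. If it does, your repair rate would count cells that still lack WASp.

1. Edit the deficient T cells, because existing WASp in wild-type cells could hide a failure.
2. Prepare one culture with donor and Cas9 and another with donor alone. Include unedited deficient cells to set the staining background and wild-type cells to show the normal level.
3. After about five days, stain for WASp and measure it with mCherry by flow cytometry. Compare both the positive fractions and the WASp signal per cell.
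4. If the fractions match, both depend on Cas9, and WASp reaches the wild-type level, keep the donor.
5. If the cells are similarly red without Cas9, suspect unintegrated donor and measure again later.
6. If the red signal needs Cas9 but WASp is low or absent, sort the red cells. Quantify integration by digital PCR, with one primer outside the homology arm and one inside the cDNA. If correct junctions are rare, fix the targeting.
7. If correct junctions are common, first try removing PGK and the cDNA's stop codon and joining the cDNA to mCherry through P2A, a peptide that yields two proteins from one transcript. This arrangement restores SAP at SH2D1A. Stain your cells again with the new donor, and again if you later remove the marker.

Report the WASp-positive fraction as your repair rate, and switch to counting red cells once the two agree.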